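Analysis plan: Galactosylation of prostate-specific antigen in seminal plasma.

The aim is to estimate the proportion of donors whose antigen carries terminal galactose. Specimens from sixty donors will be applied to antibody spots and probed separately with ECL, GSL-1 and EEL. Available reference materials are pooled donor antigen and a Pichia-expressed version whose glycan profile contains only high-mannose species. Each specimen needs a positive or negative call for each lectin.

The Pichia antigen will not be presumed negative. Such material can bind all three lectins, even exceeding galactosylated protein with ECL and GSL-1, so thresholds based on it could conceal positive donors. Because published experience is mixed, the analyst must check it against buffer for each lectin.

Each cutoff will be the mean plus three standard deviations of PNGase F-treated pooled antigen, after verifying glycan removal, equal capture and near-buffer signal. Positives must exceed it and lose signal on digestion. Assigning galactose will additionally require galactosidase sensitivity or mass spectrometry.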